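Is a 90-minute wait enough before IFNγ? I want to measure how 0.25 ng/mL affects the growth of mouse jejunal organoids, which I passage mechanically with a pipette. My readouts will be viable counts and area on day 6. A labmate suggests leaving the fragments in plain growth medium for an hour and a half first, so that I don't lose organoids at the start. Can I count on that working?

Yes. For mechanically passaged mouse small-intestinal organoids at 0.25 ng/mL, waiting 90 minutes avoids the drop in day 6 viable counts. The same dose given within five minutes of passaging can reduce establishment, and you could easily take the emptier wells for inhibited growth. Why those first minutes matter is unsettled. Injured stem cells may be briefly vulnerable, or more cytokine may get in before the fragments reseal or the matrix sets.

Here is how to run it.

1. Divide one fragment suspension among all your wells, and record how many fragments each receives.
2. Feed them normal growth medium with no IFNγ, and note the time for each plate.
3. After at least 90 minutes, add IFNγ to a final 0.25 ng/mL. Give the controls vehicle at the same moment, and use the same interval in every repeat.
4. On day 6, divide viable organoids by seeded fragments for each well. Report area per organoid separately as your growth measure.

If your conclusion will hang on timing, split one passage four ways, in triplicate: IFNγ or vehicle within five minutes, and IFNγ or vehicle after 90 minutes. Loss with immediate dosing alone means you should keep the delay. Loss at both times means you should try 24 hours and a lower dose.

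The wait does not deal with long exposure. Five days of IFNγ can reduce the proportion of Lgr5-positive stem cells, and four days is not established as safe, so measure those cells if they matter to you. You also give up seeing early effects, and would need to dose immediately to study establishment itself.

For your growth question, with these organoids and this dose, take your labmate's advice and wait the 90 minutes.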